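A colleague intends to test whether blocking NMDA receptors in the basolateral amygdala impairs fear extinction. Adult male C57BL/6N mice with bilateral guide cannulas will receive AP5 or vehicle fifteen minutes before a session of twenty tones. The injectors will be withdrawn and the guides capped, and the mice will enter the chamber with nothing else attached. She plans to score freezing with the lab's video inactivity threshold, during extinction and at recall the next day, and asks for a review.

Most people would start with the ordinary inactivity threshold, and here that is the right choice.

Head equipment becomes a scoring problem when it changes how an animal moves and holds still. Males of this strain wearing a W2100 wireless transmitter walk with difficulty and lean the device on the floor or a wall, with the nose lowered or the head tipped. Rest and freezing then look alike, and the software counts both. A plan involving such a device would call for filming a few mice with and without it before committing the rest.

Her mice will carry only capped guides. There is no transmitter to prop, and freezing remains scorable in mice with bilateral infusion cannulas. She therefore has no need for an equipment pilot, a support for the head, or an additional behavioral cohort.

She should apply the same threshold and minimum bout duration to both groups, calculate percent freezing per tone, and compare extinction and next-day recall between AP5 and vehicle. The scoring plan can go ahead as written.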